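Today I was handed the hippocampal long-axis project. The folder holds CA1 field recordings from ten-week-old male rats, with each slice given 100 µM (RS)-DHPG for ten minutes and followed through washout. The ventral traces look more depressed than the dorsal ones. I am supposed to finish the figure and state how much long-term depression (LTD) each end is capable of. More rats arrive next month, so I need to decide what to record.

Each of these traces arises from two properties of the tissue: how far its synapses can depress, and how much agonist it takes to get them there. Although 100 µM nearly saturates receptor assays, the EC50 for LTD is roughly 120 µM dorsally and 70 µM ventrally. My inherited recordings therefore show only about half of what is possible, and the gap between the ends mixes sensitivity with capacity.

Above all, I need higher concentrations, and doubling will not be enough. I will give separate slices vehicle, 10, 30, 100, 300 or 1,000 µM for ten minutes, adding 3 mM for the dorsal set. If I could run only one concentration, it would be 1 mM.

That takes about 3.7 mg per 20 mL, so I must order more. A 10 mM stock in water would dilute my saline by a tenth, so I will dissolve the powder freshly in saline and check the pH.

I will use one cutting method and keep only the first four or so complete slices from each end. Before the drug and after 40 minutes of washout, I will stimulate at one to ten times threshold and fit a line to EPSP slope against fibre volley amplitude. Then LTD (%) = 100 × (1 − gradient after / gradient before).

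For each end I will fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and h is free. Extra sum-of-squares F tests will compare the maxima and, separately, the EC50 values.

The evidence behind my expected values is thin, so I will write "maximum" only if the top two concentrations agree and the plateau is tightly estimated. I cannot assume millimolar selectivity either. Volleys must hold steady, and combined mGlu1 and mGlu5 antagonists must prevent the depression.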